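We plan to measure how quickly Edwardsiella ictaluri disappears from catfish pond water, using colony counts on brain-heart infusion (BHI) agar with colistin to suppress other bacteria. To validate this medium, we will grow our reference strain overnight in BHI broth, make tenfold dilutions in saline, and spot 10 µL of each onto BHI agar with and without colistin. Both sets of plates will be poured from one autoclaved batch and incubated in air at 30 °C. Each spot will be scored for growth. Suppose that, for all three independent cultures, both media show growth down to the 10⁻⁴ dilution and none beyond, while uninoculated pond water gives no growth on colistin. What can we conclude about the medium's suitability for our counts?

The two media agree across three cultures, which at first looks reassuring. But 10 µL of a 10⁻⁴ dilution contains a millionth of a milliliter of culture, so an endpoint there implies only about a million to ten million colony formers per milliliter. A turbid broth should hold nearer a hundred million to a billion cells. Roughly a hundredfold may be missing on both media.

Colistin cannot explain that, since the plain plates stop at the same place. A pipetting slip is unlikely to repeat three times, and brief exposure to saline should be harmless. E. ictaluri grows slowly, so a thin overnight culture remains possible, and we have no independent density measurement to exclude it.

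Comparing selective with plain agar measures recovery only if single cells grow on the plain agar. Here both come from one autoclaved batch and are incubated in air. Heated rich media can accumulate peroxide, which a crowded spot can destroy with its pooled catalase while scattered cells die. That would give matching endpoints even if both media were useless for sparse samples. Scoring only growth or no growth hides whether the last spot held a few colonies or a film followed abruptly by nothing.

This matters because a disappearance curve ends with sparse, stressed cells, and poor recovery would look like rapid death. The blank pond water plates show that the background flora in that sample is suppressed, but say nothing about recovering the target.

I would conclude that colistin adds no gross inhibition, but that the medium is not validated for counting and may be failing at low cell density. Before starting the pond work, I would repeat one dilution series, comparing actual colony counts on both agars with a most-probable-number estimate in BHI broth from the same tubes, and accept the medium only if they roughly agree. I am sure the present result is insufficient, and think poor recovery more likely than not, though peroxide is only my suspected cause.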